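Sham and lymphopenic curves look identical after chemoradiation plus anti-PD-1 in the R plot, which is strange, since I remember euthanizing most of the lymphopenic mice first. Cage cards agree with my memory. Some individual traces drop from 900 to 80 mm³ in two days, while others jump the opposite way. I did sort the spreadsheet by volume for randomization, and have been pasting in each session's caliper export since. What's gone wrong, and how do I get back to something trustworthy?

Almost certainly, you've been pasting exports in measurement order into rows sorted by starting volume, assigning values to the wrong mice. That explains the impossible jumps, and mixing the groups makes their curves converge. To confirm, check one jumping trace against the raw exports.

It should be recoverable:

- Save the current sheet untouched and rebuild from the original exports, with one row per mouse per date.
- If the exports lack IDs, recover them from your measuring order, using cage cards to account for dropouts, since each death shifts later rows.
- Make a separate key of ID, surgery and treatment from the surgical and dosing records. Check that the original sort moved all columns together, or baseline assignments may be scrambled too.
- Combine them by ID with left_join() in R, checking for duplicates, unmatched IDs and measurements after death.
- Replot individual traces and compare their last dates with the cage cards.

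Treat measurements you can't identify independently as missing, because matching them by smoothness would bias the result. If too many are lost, the cage cards still support a Kaplan-Meier analysis of time to endpoint. From now on, record an ID with every measurement and have R read the exports directly.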